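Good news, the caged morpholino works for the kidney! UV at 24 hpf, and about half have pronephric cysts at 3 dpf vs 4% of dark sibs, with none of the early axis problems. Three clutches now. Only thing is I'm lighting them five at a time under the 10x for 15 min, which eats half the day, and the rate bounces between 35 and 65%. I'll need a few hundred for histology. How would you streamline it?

I'd switch to lighting a whole dish with a 365 nm LED array, assuming that suits your cage. It may also tighten the rate, since position under the objective and age drift over half a day are both likely sources of scatter.

1. Put 50 to 100 stage-matched embryos in a single layer in shallow E3 without methylene blue, lid off, within the evenly lit area.
2. Fix the lamp height, aiming for roughly 5 to 10 mW/cm². Shield it, swirl halfway through and check that the water stays near 28°C.
3. Split one clutch across 2, 5, 10 and 20 minutes, with your microscope method as the benchmark. Include dark siblings and illuminated uninjected embryos to catch leakage and UV damage.
4. Use the shortest exposure at which the cyst rate plateaus. If it still bounces, check your injection volume and use a red dextran to discard poorly injected embryos.

Keep to 24 hpf, since existing protein can take most of a day to decay and embryos lit later may lose it too late. The lag depends on the protein, so if you want a higher yield, try one dish at 20 hpf and check that the axis stays normal.

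At about 50%, you'll need to light around 700 to get 300 with cysts, allowing for losses. Record each batch's rate before selecting for histology, and embed several larvae per block in an agarose array to save sectioning time.

If you can't get an LED, a 365 nm hand lamp with longer exposures should do. Avoid 302 nm gel boxes, which damage embryos.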